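When can you count one thing and claim another? In Hydra, cells drink by closing little cups of membrane into vesicles. Gadolinium gives you far more cups, yet no detectable gain in dye-filled vesicles. We don't know whether the cups abort or the dye goes unseen, but the cup count promises vesicles that you won't find.

Or ask a protein designer. A small helical scaffold can be folded and heat-resistant while the motif it carries hardly binds, possibly because the helices sit at the wrong angles. Choose by stability and you may discard your best binder. These cases share no mechanism. In each, a necessary condition has been mistaken for a sufficient one.

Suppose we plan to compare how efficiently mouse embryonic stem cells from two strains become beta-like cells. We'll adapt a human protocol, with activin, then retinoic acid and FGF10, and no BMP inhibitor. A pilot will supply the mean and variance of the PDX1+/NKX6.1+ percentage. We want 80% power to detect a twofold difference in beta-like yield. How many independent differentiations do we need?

Our power calculation borrows its numbers from an earlier stage than our question. Early markers can be abundant and steady while the final result is scarce and erratic. Double-positivity is our cup or our folded scaffold, and we could run too few replicates, count too few beta-like cells, and call the strains alike.

In human cultures without BMP inhibition, an intestinal program can lurk within the double-positive cells, accompanying very poor endocrine output. For mouse cells, treat that as something to check. Measure CDX2 within that population in both strains, and add a pilot arm with Noggin throughout stages 2–4, starting from the human dose of 50 ng/mL. Falling CDX2 won't settle it, since in human cells brief early LDN193189 does that too and leaves induction no better. Carry the pilot through endocrine induction, and calculate your replicates from the mean and variance of the final beta-like yield.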